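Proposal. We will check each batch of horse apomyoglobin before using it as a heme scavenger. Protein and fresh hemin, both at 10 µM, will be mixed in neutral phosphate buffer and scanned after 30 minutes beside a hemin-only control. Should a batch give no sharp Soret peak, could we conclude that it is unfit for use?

Review. Rejection rests on one early observation, which can confuse lateness with failure. Mutant mice with slowly maturing uterine receptivity, for instance, seem beyond rescue when given an implantation signal on the usual day. Among heme binders, a TANGO2-family protein can take over four hours to show its peak, and responds sooner with reductant.

That mistake requires a competent subject that is slower than the test. Properly folded apomyoglobin, however, binds ferric hemin within seconds to minutes, without reductant, so half an hour is generous.

I support the test as written. Accept batches with the expected sharp peak near 409 nm. If a batch stays flat while the control shows that hemin is present, reject it and prepare another.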